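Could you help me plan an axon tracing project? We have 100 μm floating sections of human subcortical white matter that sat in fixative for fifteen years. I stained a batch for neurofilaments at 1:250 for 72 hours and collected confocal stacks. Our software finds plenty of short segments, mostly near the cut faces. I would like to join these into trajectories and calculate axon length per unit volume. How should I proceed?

Restain before tracing, because those segments probably end where the labeling stops, and software cannot recover unstained axons. Give spare sections 18–24 hours of ultraviolet light to lower autofluorescence. Permeabilize, block, and run three consecutive 72-hour primary incubations at 4 °C, **making up new antibody each time**, still at 1:250. Wash, then use two fresh two-hour secondary baths. This often fills in the center without retrieval or clearing. Experience at 100 μm is limited, so plot background-subtracted intensity against depth and make sure there is no central dip before measuring length.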